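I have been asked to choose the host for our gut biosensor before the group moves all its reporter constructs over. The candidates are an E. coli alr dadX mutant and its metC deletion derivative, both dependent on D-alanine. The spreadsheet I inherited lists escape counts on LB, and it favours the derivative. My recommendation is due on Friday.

My choice hangs on a ratio that LB could exaggerate. Weak-walled escapees probably lyse there, so the derivative's advantage might disappear where they survive. I will split washed, independent cultures of each host between LB and brain-heart infusion agar with 100 g/L sucrose and 5 mM magnesium sulfate, each with and without D-alanine. Once counts settle, I will restreak on matching selective plates and calculate escapees per viable cell, with confidence intervals. Each host gets judged by its worse frequency. A tie would still leave gut clearance to be checked separately.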